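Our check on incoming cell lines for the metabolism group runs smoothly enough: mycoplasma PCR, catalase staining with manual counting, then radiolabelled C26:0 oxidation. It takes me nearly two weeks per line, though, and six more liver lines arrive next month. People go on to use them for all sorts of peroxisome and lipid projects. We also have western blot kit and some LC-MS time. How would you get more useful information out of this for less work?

I'd replace the routine radiolabel assay with LC-MS on a cell pellet. Measure C26:0-lysophosphatidylcholine with a deuterated standard for peroxisomal oxidation, plus plasmalogens for ether lipid synthesis. Use triplicates at matched confluence in one serum lot, since both affect lipids.

Add a western for ACOX1 and thiolase (ACAA1) processing, which reports on PTS1 and PTS2 import, with PMP70 for abundance. Your current checks miss PTS2 defects, so the IHH line would pass despite lacking the import receptor PEX7 and being deficient in plasmalogens and α-oxidation. Keep the mycoplasma PCR, and automate the catalase counting in CellProfiler.

Validate this on control skin fibroblasts (HepG2 can be very low in plasmalogens) and a PEX-deficient control, then batch all six, which should take about a week once they've grown. Save radiolabelling for odd results or projects needing actual flux.

Send DNA for STR profiling too, as several supposed liver lines are really HeLa, and freeze spare pellets for future users.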